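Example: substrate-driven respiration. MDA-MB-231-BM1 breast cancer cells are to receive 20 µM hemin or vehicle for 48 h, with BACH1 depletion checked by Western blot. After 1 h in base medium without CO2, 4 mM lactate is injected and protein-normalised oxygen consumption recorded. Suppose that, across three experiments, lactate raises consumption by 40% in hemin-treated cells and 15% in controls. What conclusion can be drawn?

The detail to notice is that hemin does more than deplete BACH1. It induces heme oxygenase, which itself consumes oxygen, and it supplies heme and iron that cells can use in respiratory proteins.

Could oxygen use by heme oxygenase create the difference? That activity would already be present before the injection, whereas the measurement is the rise that follows lactate. A steady extra oxygen demand would enlarge the baseline and make the percentage rise smaller. To explain the result, it would have to accelerate sharply on adding lactate and account for about a quarter of baseline consumption. That is implausible for a pathway whose oxygen use is normally small beside mitochondrial respiration. The hour without CO2 is routine preparation for this assay and is shared by both groups, while protein normalisation allows for differences in cell mass.

The straightforward explanation is that lactate enters the cells, is converted to pyruvate and feeds mitochondrial respiration, and that this stimulates the hemin-treated cells more. Their fractional response is about 2.7 times that of controls. Because each percentage refers to its own baseline, the absolute rates should be reported alongside it.

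Hemin's wider actions do set the wording of the conclusion. The Western blot establishes that BACH1 fell, but it cannot show that this fall caused the respiratory change, since extra heme could also support respiration directly. Assigning the effect specifically to BACH1 would require reproducing it by genetic depletion or preventing it with a heme-resistant BACH1 variant.

Provided the difference is consistent across the three experiments, the conclusion is that hemin pretreatment increases the respiratory response of these cells to lactate, from a 15% rise to a 40% rise. This supports greater use of lactate as a fuel and is consistent with BACH1 normally restraining that use.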